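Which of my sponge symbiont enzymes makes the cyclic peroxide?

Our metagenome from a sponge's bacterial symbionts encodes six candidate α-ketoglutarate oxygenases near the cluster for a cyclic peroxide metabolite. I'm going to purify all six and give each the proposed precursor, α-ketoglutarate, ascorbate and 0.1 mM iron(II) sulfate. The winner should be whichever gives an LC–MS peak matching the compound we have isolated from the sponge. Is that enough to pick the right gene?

That screen could make you discard the right enzyme. At your iron concentration, the endoperoxide synthase NvfI gives a stable isomer with the correct mass but a different structure. Leave the supplement out and it makes mainly the natural peroxide, using metal it already has. Free iron may be breaking the O–O bond, although the advice would stand if it acted inside the enzyme. Your candidates could be similarly sensitive.

Purify all six without EDTA. Try 10 µM enzyme, 250 µM precursor, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5, for 2.5 hours at 30 °C. Give each candidate three tubes: no addition, 100 µM FeSO₄, and 1 mM EDTA to test metal dependence. Compare retention times at the product mass with your sponge compound.

A candidate that is silent without iron might just be short of metal, and about 10 µM Fe(II) has a chance of reviving it. Wherever the paired products differ, judge by the unsupplemented tube, and pursue the enzyme whose product coelutes with the sponge metabolite.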